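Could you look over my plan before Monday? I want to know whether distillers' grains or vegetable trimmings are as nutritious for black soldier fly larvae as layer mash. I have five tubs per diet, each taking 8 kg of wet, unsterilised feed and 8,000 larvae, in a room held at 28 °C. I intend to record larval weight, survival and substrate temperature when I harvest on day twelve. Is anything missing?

Put a temperature logger in the centre of all fifteen tubs as you fill them. Wet feeds generate heat on their own schedules, so tubs can differ by over 20 °C partway through and still read alike on day twelve. Your plan could mistake an overheated feed for a poor one.

Each day, also record pH, edge temperature, where the larvae are and the mean weight of a sample. Calculate percent daily growth as 100 × ln(later weight / earlier weight) / days elapsed, and plot it alongside temperature and pH. Look for slowing around the peaks, and compare survival with hours above several thresholds, since lethal air temperatures do not translate to cores. Test diet by time, treating tubs as the repeated units.

Similar curves would support a nutritional reading. Otherwise, report the joint effect of each feed and the conditions it produced. The weight lost to heat is uncertain, so check by running each diet cooled and uncooled, with ration, moisture and density fixed. If the cooled curves match and the weight gap shrinks, heat is implicated.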